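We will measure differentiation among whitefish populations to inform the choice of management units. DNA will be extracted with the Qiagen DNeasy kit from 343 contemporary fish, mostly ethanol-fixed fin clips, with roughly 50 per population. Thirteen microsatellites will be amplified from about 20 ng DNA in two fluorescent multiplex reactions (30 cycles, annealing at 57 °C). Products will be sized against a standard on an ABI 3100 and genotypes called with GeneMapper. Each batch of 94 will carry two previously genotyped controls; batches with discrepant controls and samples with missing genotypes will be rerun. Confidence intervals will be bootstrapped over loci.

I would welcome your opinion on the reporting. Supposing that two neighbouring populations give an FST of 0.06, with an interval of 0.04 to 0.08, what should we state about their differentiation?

State that the two populations show moderate, statistically supported genetic differentiation (FST = 0.06, interval 0.04 to 0.08), which supports treating them as separate management units.

The interval lies well clear of zero, and about 50 fish per population at 13 microsatellites is adequate to resolve a difference of this size. Genotyping error would matter if it were common and differed systematically between the populations. Here the tissue is contemporary, template is ample, and known controls check every batch, with failures rerun. Occasional remaining miscalls would shift FST by far less than 0.06, and a signal arising from one troublesome locus would give a bootstrap interval reaching much closer to zero.

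In the report, give the estimator, confidence level, sample sizes and number of loci. Explain that about 6% of the variation at these markers lies between the two populations. That indicates restricted gene flow, so managers should not count on either population to replenish the other quickly after depletion.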